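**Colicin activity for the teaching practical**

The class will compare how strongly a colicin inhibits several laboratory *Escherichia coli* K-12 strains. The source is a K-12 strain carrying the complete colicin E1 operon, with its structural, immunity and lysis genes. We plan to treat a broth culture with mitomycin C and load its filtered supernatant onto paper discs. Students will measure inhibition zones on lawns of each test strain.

Induction alone can fail to reveal a bacteriocin's effect. In disc co-cultures of *Pseudomonas syringae* DC3000 and pv. lachrymans-8, syringacin M competition shows after drying and regrowth, probably through improved release. Our strain has an SOS-induced lysis gene, so mitomycin C provides both expression and release. No drying step is needed.

1. Grow the source strain to early exponential phase, so that cells are active when induced.
2. Add mitomycin C at the laboratory's usual inducing concentration and continue shaking for a few hours. This switches on both the colicin and its lysis protein. Staff should handle this hazardous reagent.
3. Centrifuge and filter the supernatant, so that surviving cells cannot grow on the test plates.
4. Process a colicin-free strain identically, because leftover mitomycin C can itself inhibit a lawn.
5. Load equal volumes onto discs on each lawn, including a known sensitive strain to confirm activity.
6. Incubate overnight as usual, and have students score inhibition beyond that of the matched control as colicin activity.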